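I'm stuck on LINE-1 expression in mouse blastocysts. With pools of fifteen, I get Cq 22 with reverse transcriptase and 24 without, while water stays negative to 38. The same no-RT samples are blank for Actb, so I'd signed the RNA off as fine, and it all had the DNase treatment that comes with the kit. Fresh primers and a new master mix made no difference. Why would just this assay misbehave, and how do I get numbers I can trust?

Residual genomic DNA is the likeliest cause, even after the kit's DNase. LINE-1 primers can see thousands of copies per genome, so they detect traces that Actb misses, especially if its primers span an intron. Your two-cycle gap means roughly a quarter of the signal is DNA.

Digest the eluted RNA with TURBO DNase for 30 minutes at 37 °C, add fresh enzyme, repeat, and clean up. Some DNA may still survive, so run LINE-1 no-RT controls for every pool, aiming for a gap of at least five cycles, preferably seven (under 1% DNA). For new pools, try a DNA removal column, as in RNeasy Plus Micro, keeping the digest because LINE-1 can detect what the column leaves. Include a mock extraction to catch contaminated kit reagents.

If the gap stays small, add poly(A) selection or use RNA FISH with an RNase control. Even clean RNA includes LINE-1 fragments within host transcripts, so favour 5′ UTR primers for young families.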